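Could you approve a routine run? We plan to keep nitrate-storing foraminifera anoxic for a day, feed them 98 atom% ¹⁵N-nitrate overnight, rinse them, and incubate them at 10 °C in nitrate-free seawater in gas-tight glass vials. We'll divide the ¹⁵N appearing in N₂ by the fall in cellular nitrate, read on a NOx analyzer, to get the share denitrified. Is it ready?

Escaping N₂ is the obvious concern, but gas-tight vials cover that. I would look instead at adding label to a reservoir that may not be empty. Whatever remains inside dilutes the tracer, and then goes on to make product that carries no label.

Here the reservoir is the nitrate that your foraminifera already hold. The analyzer will register its consumption, while your ¹⁵N tally will omit its products, so denitrification would look too small. Starved and reloaded diatoms can end up only about half labeled. For foraminifera that is a suspicion, which one measurement will settle.

Determine the store's ¹⁵N fraction, f, at time zero. Take at least three rinsed samples, extract them by repeated freezing and thawing, and correct for nitrate in adhering water. Measure ¹⁵N-nitrate and total nitrate in each, and take their ratio. Count the label in the gas as excess ²⁹N₂ plus twice excess ³⁰N₂, and divide by f before comparing it with the nitrate lost.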